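Where does an effect go when a calculation leaves no room for it?

In nucleotide competition assays, KRas can generate a slow signal of its own, probably as inactive protein becomes ready to bind. A model containing only binding reactions assigns that signal to the competitor, which should then appear to bind too quickly.

In flies, two copies of a pigment reporter sometimes yield far more than twice the colour of one, for reasons still unknown. Assume a doubling, and the surplus cancels some of the gene silencing being measured.

Either way, it ends up in the answer.

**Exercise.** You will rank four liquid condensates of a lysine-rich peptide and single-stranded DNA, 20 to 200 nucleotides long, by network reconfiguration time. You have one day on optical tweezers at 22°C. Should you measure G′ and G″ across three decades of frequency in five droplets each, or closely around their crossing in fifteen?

**Solution.** The narrow design buys precision by leaving its model untested, and replication cannot remove the resulting bias. It assumes one relaxation mode, as the fly calculation assumes doubling. Fast conformational motion, like KRas's own signal, goes uncounted. If its viscosity exceeds roughly a quarter of the network mode's, the inverse crossover frequency can track it, falling severalfold to over tenfold short and scrambling the ranking.

Choose the broad sweep. Fit both moduli jointly to two Maxwell components, even if they cross only once, and simplify only if one mode fits adequately. Ensure that the slower time's inverse is within the measured range, then rank by that time, leaving differences within bootstrap uncertainty unresolved.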